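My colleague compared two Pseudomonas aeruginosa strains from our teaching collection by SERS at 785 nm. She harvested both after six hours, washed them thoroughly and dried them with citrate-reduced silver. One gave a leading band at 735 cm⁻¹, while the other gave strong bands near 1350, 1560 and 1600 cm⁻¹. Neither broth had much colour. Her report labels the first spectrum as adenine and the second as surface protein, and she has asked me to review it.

The protein assignment needs revisiting, because those three positions suggest pyocyanin. She presumably dismissed pigment because the cells were washed and the broth was pale. Neither reason is sufficient. Drying with silver seems to free the cells' contents, so the spectrum can show a metabolite that would ordinarily be secreted. It may dominate in late exponential phase and become insignificant by the time the flask is blue-green. A single harvest also cannot show that the strains differ in this way at other ages.

I would ask for the following work.

1. She should regrow both strains from optical density 0.15 and sample near 3, 6 and 24 hours, spanning early exponential growth to stationary phase.
2. She should match all samples at optical density 0.3, with plate counts as confirmation. Unequal loading can alter relative band heights, probably because adsorption sites are limited, and normalisation leaves that error in place.
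3. Cells from 1 mL should be rinsed three times with water and mixed with 80 µL of colloid. Drops of 10 µL should dry on foil for 90–180 minutes.
4. Spectra should come from the ring, using a spot near 60 µm or an average over many points.
5. Pyocyanin and nucleobase standards on that same colloid should decide the assignments by overall pattern. The nucleobase markers are near 663 cm⁻¹ for guanine, 735 for adenine and 799 for uracil.
6. Controls should cover bare colloid, sterile broth, filtered final wash and supernatant from cells exposed to colloid without drying. Bands unique to the dried cells would favour release over carry-over.
7. Triplicates on each of three days should determine which harvest time she adopts.

Her adenine assignment may well stand, since not every isolate shows the pigment. The report should describe intracellular release as an inference with support from only one laboratory, and limit its conclusions to these strains and conditions.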